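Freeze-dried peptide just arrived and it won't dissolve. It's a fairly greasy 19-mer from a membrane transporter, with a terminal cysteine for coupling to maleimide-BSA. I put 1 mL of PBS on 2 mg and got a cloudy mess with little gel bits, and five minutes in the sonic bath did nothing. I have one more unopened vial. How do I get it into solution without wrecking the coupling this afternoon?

Dissolve it in neat DMF first, then add it to the carrier. Dry DMSO also works, but can oxidise the cysteine, so use that solution immediately.

1. Warm the unopened vial to room temperature and spin it down. Test a speck first if you can.
2. Add 100 µL of fresh DMF per 2 mg, vortex and sonicate briefly. Add another 100 µL if it isn't completely clear.
3. Prepare about 2 mg of maleimide-BSA in 1 mL of phosphate buffer, pH 7.0 to 7.2, with 1 to 5 mM EDTA, just before use.
4. Add the peptide dropwise while mixing, keeping solvent at or below about 20%. Slight haze is acceptable.
5. Mix for two hours at room temperature, quench with excess cysteine, then desalt or dialyse.

If DMF fails on the speck, try DMSO. If the peptide crashes out on dilution, couple in 6 M guanidine hydrochloride buffered to pH 7. Avoid DTT and mercaptoethanol, which consume maleimide, and alkali, which hydrolyses it.

Keep the cloudy first vial as a backup. You can freeze-dry it and extract the peptide with DMF, checking for free thiol with Ellman's reagent before use.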